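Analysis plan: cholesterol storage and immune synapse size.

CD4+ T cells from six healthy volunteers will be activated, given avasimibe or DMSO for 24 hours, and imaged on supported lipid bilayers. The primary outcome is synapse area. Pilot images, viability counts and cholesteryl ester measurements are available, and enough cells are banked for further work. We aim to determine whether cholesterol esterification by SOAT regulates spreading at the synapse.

Rationale. Ester depletion in viable cells cannot establish the mechanism, because avasimibe also suppresses glucosylceramide synthase (GCS) in this cell type. Its effects on membrane ceramide and hexosylceramide approximate those of the GCS inhibitor D-PDMP.

Arms. Each volunteer's cells will receive DMSO, avasimibe, the GCS-sparing SOAT inhibitor pactimibe, or the selective GCS inhibitor eliglustat. SOAT inhibitor doses will be non-toxic and matched for ester depletion. D-PDMP will serve only as a biochemical benchmark, given its own off-target effects.

Lipids. We will quantify esters, free cholesterol, and plasma membrane hexosylceramide and ceramide. Each treated hexosylceramide/ceramide ratio will be divided by that volunteer's DMSO ratio. Values consistently below one will suggest GCS suppression, even without a ceramide rise, and will be checked by assaying NBD-C6-ceramide conversion in lysates.

Interpretation. We will favour SOAT if only pactimibe reproduces the area change, with sphingolipids unchanged, and GCS if only eliglustat does. If both do, both pathways may contribute. Evidence for this confound is limited, so attribution will rest on our own controls.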